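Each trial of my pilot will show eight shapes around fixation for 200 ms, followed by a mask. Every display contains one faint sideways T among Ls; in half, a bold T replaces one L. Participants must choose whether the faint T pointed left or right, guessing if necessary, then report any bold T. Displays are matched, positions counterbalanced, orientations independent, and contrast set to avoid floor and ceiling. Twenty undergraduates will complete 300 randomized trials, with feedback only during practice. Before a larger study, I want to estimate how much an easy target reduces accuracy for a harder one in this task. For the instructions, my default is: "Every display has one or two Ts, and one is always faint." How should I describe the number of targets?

The wording matters if it leads participants to treat the faint T differently when a bold one appears. The obvious danger is that someone finds the bold T, concludes that it was the only target, and stops looking. Here, however, the faint T is always present, the instruction says so, and every trial demands a judgment about it. Seeing a bold T therefore gives no reason to think the search is complete. With a masked 200 ms display and randomized trials, participants also cannot shorten the exposure or prepare differently for the two conditions.

The next concern is whether accuracy means the same thing in both conditions. A present-or-absent report could shift with willingness to claim a second target, but a forced left-or-right choice removes that decision. Participants might occasionally report the bold T's direction by mistake. Because orientations are independent, this cannot lift performance above chance, and such confusion is one way an easy target can impair the report of a harder one. Practice feedback should clear up any misunderstanding about which T to judge.

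The faint T is always reported first, so the bold report adds no intervening response. Replacing an L keeps the number of shapes constant, counterbalancing handles position, and the chosen contrast leaves room for a cost to appear. The bold T may draw attention through its salience as well as its status as a target, but both belong to the total cost in this task, which is what the pilot sets out to estimate.

Vaguer wording, such as "up to two Ts," would introduce doubt about whether a faint target is present, which the design otherwise avoids. The default is truthful and supports the intended comparison. I recommend running the pilot as planned with "Every display has one or two Ts, and one is always faint."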